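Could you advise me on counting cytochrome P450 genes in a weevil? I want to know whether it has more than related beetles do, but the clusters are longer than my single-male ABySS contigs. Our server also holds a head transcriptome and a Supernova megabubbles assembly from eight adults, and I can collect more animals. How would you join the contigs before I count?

Your answer will be a count of loci, and one of the resources you might build from represents many loci more than once. Whenever a joining step copies material from its guide, the guide's repetitions can enter the product. It is therefore the most redundant input that you should predict from, however minor its role seems.

For you, that input is the megabubbles assembly, which writes out both haplotypes of each phased region. Having eight animals in it probably makes matters worse. The two alleles of a P450 could land on separate scaffolds, where they would look like recent paralogues, and you would report an expansion that never occurred.

Clean starting contigs won't prevent this. With that guide, expect false duplication in many or most complete BUSCOs, genes that should each appear once. Make a linked-read library from a single weevil, export the assembly as pseudohap2, and use only one pseudo-haplotype. Some extra allelic copies may survive even then, so measure its BUSCO duplication, look for stretches with half the normal read depth, and compare its length with a k-mer estimate from the same animal. Where these point to retained alleles, apply Purge Haplotigs and repeat the checks. Then join your contigs and count.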